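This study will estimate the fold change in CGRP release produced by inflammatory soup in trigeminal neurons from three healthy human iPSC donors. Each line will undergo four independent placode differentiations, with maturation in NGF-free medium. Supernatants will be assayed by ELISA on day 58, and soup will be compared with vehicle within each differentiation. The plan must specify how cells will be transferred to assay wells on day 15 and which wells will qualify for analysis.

Each culture will be dissociated in its entirety with Accutase and reseeded on Matrigel at 200,000 cells/cm². Placodes will not be picked, because isolating them from adjacent flat cells largely eliminates CGRP expression, while passaging them together preserves expression and evoked release. Non-neuronal cells will therefore not be grounds for excluding a well. Any proposed enrichment must first retain CGRP staining and day 55 soup-evoked release per neuron alongside a matched whole culture from the same differentiation. The primary estimate will come from wells kept mixed through harvest.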